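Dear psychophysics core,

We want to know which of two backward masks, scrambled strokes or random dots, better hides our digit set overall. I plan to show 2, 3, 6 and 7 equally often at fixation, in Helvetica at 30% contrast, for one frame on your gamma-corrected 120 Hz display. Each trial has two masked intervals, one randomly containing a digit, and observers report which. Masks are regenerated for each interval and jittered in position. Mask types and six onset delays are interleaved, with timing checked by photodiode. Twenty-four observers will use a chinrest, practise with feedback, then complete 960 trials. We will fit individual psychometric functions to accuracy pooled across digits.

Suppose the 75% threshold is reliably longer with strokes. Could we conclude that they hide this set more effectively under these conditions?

Strokes resemble parts of digits, so observers might mistake a stroke mask for a target more readily than a dot mask. In a yes-or-no task, that could shift their willingness to report a digit and imitate a change in sensitivity. Here both intervals are masked and the digit's interval is random, so a general tendency to see digits in strokes favours neither answer. Any remaining confusion between mask and target is part of how the mask hides it. Regeneration and jitter also prevent observers from learning a fixed pattern and spotting departures from it.

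The masks may differ in contrast energy, coverage or spatial frequency as well as shape. That would matter if you wanted to attribute the advantage to digit-like features, but you are asking which of these two masks works better, and those properties belong to the masks being compared. Likewise, strokes might hide a 7 especially well and a 6 less well. Pooling could conceal that variation and flatten the fitted function, but the digits appear equally often under both masks, so pooled accuracy is the appropriate measure for the set overall.

Timing errors could matter with a target lasting only about 8 milliseconds. However, the target and display are the same for both masks, and the photodiode checks the delays. Interleaving spreads learning and fatigue across conditions. You have 80 trials per mask and delay for each observer, which is reasonable for these fits, and 75% lies midway between chance and perfect performance. Strongly non-monotonic masking would make a single threshold awkward, but it should be apparent across six delays.

I would go ahead as planned. A reliably longer threshold would make me confident that strokes hide this set more effectively under these conditions, in the sense that observers need more time before the mask to detect a digit. I see little risk of the design producing that result spuriously.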